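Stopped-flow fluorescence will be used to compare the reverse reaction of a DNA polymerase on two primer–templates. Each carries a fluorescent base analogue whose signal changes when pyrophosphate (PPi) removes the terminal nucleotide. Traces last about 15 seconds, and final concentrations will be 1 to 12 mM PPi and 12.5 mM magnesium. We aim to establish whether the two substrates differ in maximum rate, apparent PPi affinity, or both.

One syringe will hold enzyme, DNA and PPi, and the other will hold magnesium. Sharing a syringe would let Mg-PPi precipitate above approximately 5 mM, whereas fresh mixing allows about 30 seconds of supersaturation. Each substrate's rates will receive a hyperbolic fit across the full range. We will not normalize to computed metal occupancy, which overcorrects when a slower step masks chemistry. That masking is inferred from a single enzyme and may not apply to our optical signal, so controls will include higher-magnesium shots, along with enzyme-free scattering traces to confirm the recording window.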